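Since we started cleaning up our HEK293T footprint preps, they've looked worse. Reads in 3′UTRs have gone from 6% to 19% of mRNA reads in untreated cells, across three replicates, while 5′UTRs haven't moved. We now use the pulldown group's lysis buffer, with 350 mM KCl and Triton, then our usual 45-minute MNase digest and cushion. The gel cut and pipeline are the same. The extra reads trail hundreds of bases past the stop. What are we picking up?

My best bet is that you're keeping 3′UTR fragments that your old digest destroyed. The 350 mM KCl is the obvious suspect, and the unchanged 5′UTRs argue against a general rise in background. These fragments tolerate salt but are digested more readily than coding footprints, so high salt can raise their share, perhaps by slowing MNase. Switching to Triton may add to this. The salt effect may not hold in every lab, so confirm it in your own lysate.

They could come from post-termination ribosomes or RNA bound to ribosome surfaces, and I wouldn't interpret them as readthrough. Partly digested 3′UTRs and their bound proteins can also come through the cushion, giving broader read lengths and peaks at particular sites.

Start with a stop-aligned metagene of your old and new libraries, and compare the lengths of 3′UTR and CDS reads. Expect shorter 3′UTR reads and density that fades downstream, regardless of further in-frame stops. Don't lean on reading frame, because MNase gives weak periodicity even in good preps.

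The fix is to lyse and digest in your old buffer, or at about 100 mM KCl, and retitrate the enzyme. Heavier digestion or RNase I in your old buffer should also reduce the tail. Check that the MNase digest still has about 5 mM CaCl2 and that the borrowed buffer contains no EGTA or heparin.

To confirm, make one lysate in the old buffer and split it three ways. Keep one part as it is, raise another to 350 mM KCl before digestion, and expose the third to high salt only in the cushion, after stopping MNase with EGTA. Titrate MNase at both salt concentrations, run a little of each digest on a gradient and sequence shallowly. If the difference disappears at matched digestion, reduced enzyme activity is the likely cause. If it persists with footprint-sized reads and a weaker stop peak, consider ribosomes sliding past the stop in the lysate.

If the third arm looks clean, you can keep that wash for loosely bound proteins, but don't count on it to strip 3′UTR fragments. Otherwise, return to the old protocol. The existing libraries should still serve for gene-level CDS comparisons among themselves, but I'd repeat anything concerning termination or 3′UTR occupancy under one set of digestion conditions.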